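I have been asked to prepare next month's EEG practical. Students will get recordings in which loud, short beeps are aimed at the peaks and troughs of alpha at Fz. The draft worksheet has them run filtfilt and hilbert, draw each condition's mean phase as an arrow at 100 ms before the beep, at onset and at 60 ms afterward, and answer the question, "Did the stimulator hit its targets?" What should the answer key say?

With good targeting, their arrows will point opposite ways at onset and nearly the same way at 60 ms. Many students will blame the stimulator. They need to see that a causal estimate of the same trials keeps the later arrows nearly opposite.

I'll supply an endpoint-corrected Hilbert function. It will Fourier transform raw data ending at the chosen instant, remove negative frequencies and double positive ones, multiply by a causal band-pass filter's complex response, invert, and return the final sample's angle. The band will be 0.75 to 1.25 times individual alpha frequency. Everyone will draw both sets of arrows at each time.

Someone will ask why they differ. The zero-phase filter could be carrying later evoked activity backward into both conditions, or the beep could be resetting alpha faster than the causal estimate can follow.

The key will award full marks for judging the stimulator from the two onset estimates and labeling the 60 ms arrows by method, without declaring either pair the true phase. I'll move the targeting question directly under the onset plot.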